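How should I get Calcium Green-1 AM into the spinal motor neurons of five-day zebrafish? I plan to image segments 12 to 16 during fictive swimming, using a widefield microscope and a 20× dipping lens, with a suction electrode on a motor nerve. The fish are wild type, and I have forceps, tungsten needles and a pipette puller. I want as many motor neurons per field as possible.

Best answer: Your targets are buried among cells you don't want, but they send processes out to somewhere much easier to reach. With that arrangement, an indiscriminate label can become selective simply through where you put it. Clearing a path to the cell bodies may throw away the advantage, by breaking the processes and exposing the neighbors.

Motor axons end in muscle, and are probably how dye applied there reaches the somata. Interneurons stay within the cord. If you dig down with those needles, you risk fewer labeled motor neurons, more interneurons mistaken for them, and a damaged nerve for your electrode, though the size of these risks is unknown.

Removing the skin is enough. Dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4), and dilute 1:50 in Ringer's solution. Anesthetize in 0.02% tricaine and peel the midbody skin on both sides, keeping the muscle whole. Expect roughly five in six local motor neurons to load, with about one labeled cell in twenty off target and little sensory labeling. Those estimates rest on limited evidence with a substitute dye. Short incubations may leave the somata dim, so bathe the muscle for a full hour in the dark, then wash thoroughly.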